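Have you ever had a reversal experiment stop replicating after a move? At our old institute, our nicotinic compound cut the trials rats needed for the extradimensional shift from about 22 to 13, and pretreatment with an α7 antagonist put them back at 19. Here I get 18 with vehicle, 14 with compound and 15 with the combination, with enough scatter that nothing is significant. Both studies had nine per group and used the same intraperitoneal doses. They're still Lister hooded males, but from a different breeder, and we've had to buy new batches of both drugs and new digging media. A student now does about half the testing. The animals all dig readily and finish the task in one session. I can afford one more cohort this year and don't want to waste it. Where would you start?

I'd start with the digging media. Your compound score barely moved, but vehicle fell from 22 to 18, suggesting an easier shift with little room to show reversal.

- Pilot a few spare, untreated rats. If extradimensional shifts aren't clearly harder than intradimensional ones in both directions, rematch the media and odors.
- Split existing scores by tester. If they differ, standardize dig scoring from video.
- If neither explains it, suspect the breeder and return to the original.
- Drug batches are least likely, but check purity and salt corrections.

Commit the cohort once the shift cost returns, with testers blinded and balanced across groups. Power for the six-trial reversal using your current scatter (about 17 per group if SD is six). If that's unaffordable, run only vehicle versus compound.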